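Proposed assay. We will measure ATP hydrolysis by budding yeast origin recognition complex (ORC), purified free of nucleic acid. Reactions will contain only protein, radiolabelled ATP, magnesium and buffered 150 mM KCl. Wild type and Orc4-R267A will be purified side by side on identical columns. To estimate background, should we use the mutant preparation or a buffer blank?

Comments. Most people would worry about different contaminants in the two preparations, but matched purification makes them reasonably comparable.

The plan does rely on a mutation to remove a single activity. That exaggerates the activity's importance when the mutation also harms a second function that feeds into the readout. R267A does this in stringent gel shifts, where it loses ATP-stimulated origin binding and makes hydrolysis seem necessary for binding.

These tubes contain no DNA, however, so origin binding contributes nothing to the signal. The mutant is needed only to lack hydrolysis, which it does. It is the better background because it also reports contaminating ATPases, which buffer cannot.

1. Assay equal concentrations of wild type and R267A.
2. Sample several times while product accumulates linearly.
3. Subtract the mutant's rate from the wild-type rate, and report the difference per ORC.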